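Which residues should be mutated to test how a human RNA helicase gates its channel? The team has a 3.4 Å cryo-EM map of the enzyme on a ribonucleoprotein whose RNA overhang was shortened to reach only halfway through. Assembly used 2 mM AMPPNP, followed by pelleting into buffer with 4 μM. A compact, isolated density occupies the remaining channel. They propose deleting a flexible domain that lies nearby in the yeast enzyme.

The deletion is justified by this map only if the density is protein. Shortening the RNA freed a nucleotide-binding surface, which then met 2 mM AMPPNP. Pelleting removes that incompletely: carrying over 1% of the final volume gives 4 + 0.01 × 2000 = 24 μM. Therefore, before designing mutants, compare the density with a mapped nucleotide and fit AMPPNP, seeking base stacking and basic contacts to the phosphates. A good fit indicates a probable reconstitution artifact and supplies no deletion target. This explanation has little direct support, so test it with an AMPPNP-free preparation.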